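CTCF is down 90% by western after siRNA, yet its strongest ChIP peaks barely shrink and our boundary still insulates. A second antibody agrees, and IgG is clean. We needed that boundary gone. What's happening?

Most likely, the remaining 10% of CTCF is enough. The strongest sites stay occupied as levels fall, and insulation can survive until depletion is nearly complete. Check your weaker peaks, which should have shrunk much more.

To remove that one boundary, I'd delete its CTCF motifs with CRISPR, covering every occupied site on all alleles, since clustered sites are often redundant. If you can't edit, dCas9 parked over the motifs can block binding. For global loss, use a homozygous AID2 or dTAG degron and assay at about 6 and 24 hours.

Confirm loss by ChIP-qPCR or spike-in ChIP-seq, since read-depth normalization can hide a global drop. If insulation persists with CTCF gone, look for an active promoter maintaining the boundary.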